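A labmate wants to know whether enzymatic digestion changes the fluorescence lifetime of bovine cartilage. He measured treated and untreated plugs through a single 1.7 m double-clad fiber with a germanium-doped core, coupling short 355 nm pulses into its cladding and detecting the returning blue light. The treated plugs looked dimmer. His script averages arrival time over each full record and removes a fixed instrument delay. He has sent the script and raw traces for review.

A quick report could claim that digestion shortens the lifetime when it has only dimmed the cartilage. Each record includes fiber fluorescence, produced mostly where the laser enters. This flash precedes the cartilage emission by the fiber's round trip, about 17 ns. Every additional 1% of the signal that it contributes lowers the estimate by nearly 0.2 ns, so dimmer plugs appear to decay faster.

The two emissions overlap in color, but he can separate them by timing. He should record saline, locate the later pulse unique to cartilage, and discard everything before the trough preceding it. After removing the constant offset, he should take the centroid over the full rise and five to seven lifetimes of decay. The lifetime equals that centroid, minus a reference dye's centroid found identically, plus the dye's known lifetime.

This has little validation beyond dyes and artery. Before comparing treatments, he needs a flat blank in the retained window, an unsaturated flash, stable lifetimes at different probe heights, and the correct value for a second standard.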